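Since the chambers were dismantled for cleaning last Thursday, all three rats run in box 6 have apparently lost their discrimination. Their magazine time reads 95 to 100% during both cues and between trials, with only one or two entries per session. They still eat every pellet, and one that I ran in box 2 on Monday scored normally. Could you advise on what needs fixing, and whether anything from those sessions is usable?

The magazine beam in box 6 is almost certainly reading as blocked. Normal performance in box 2 suggests the discrimination is intact.

Most likely the emitter and receiver were misaligned during reassembly, so reseat them squarely with their apertures clear. Next, look for residue or moisture on the lenses, and clean and dry them. Then check for a loose, pinched or wrongly connected cable. With the box empty, watch the input while passing a card through the beam: it should switch cleanly every time, and stay clear when you wiggle the cable or run the feeder. If it doesn't, swap in a good detector. If that cures it, replace the original, and otherwise check the lead and interface input. Use another box meanwhile.

Treat magazine time, entries and latencies from box 6 since Thursday as missing. They can't be reconstructed, and the occasional entries are probably signal flicker. Keep the files, document the exclusion, and confirm that the last session before cleaning looks normal.

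Cue and pellet records remain usable, as does Monday's box 2 session. Provided both sounds still play correctly, the affected sessions count as training, so the rats shouldn't need retraining. A quick beam test before each day's run will catch any repeat.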